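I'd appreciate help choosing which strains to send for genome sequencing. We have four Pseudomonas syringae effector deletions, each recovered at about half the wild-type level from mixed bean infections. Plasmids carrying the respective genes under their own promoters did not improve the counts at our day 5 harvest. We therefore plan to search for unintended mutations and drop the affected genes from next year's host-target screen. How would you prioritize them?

Keep all four genes for now. Both decisions assume that complementation failed, which day 5 cannot establish. Plasmid rescue of subtle defects may be undetectable early yet look complete late in the population plateau.

First, repeat the 1:1 competitions against wild type for every mutant and complemented strain. Cover rapid growth, early plateau and late plateau, with the last as your predefined endpoint. Days 4, 7 and 14 suit bean at 5 × 10⁴ CFU/ml, but support is limited and each gene needs its own time course. Run three experiments with at least three replicates, checking plasmid retention and empty-vector controls.

Next, calculate CI = (test/wild type recovered) ÷ (test/wild type inoculated), and compare log values with confidence intervals. Advance genes whose complemented strain significantly outperforms a mutant that is still attenuated.

For the remainder, compete construct-bearing wild type against plain wild type. A cost in rich medium suggests general burden, while one confined to leaves suggests an infection-specific effect. Then try single-copy complementation and independent deletions. Sequence first any strain whose defect a fresh deletion fails to reproduce.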